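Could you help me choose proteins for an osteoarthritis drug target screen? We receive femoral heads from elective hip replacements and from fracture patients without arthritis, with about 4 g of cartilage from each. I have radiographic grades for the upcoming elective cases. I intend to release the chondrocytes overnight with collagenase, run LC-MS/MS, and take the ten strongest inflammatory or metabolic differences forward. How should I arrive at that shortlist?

Your shortlist depends most on fixing the cartilage lightly before digestion. Living chondrocytes react to isolation by raising NOS2, MMP3 and cholesterol synthesis enzymes, exactly the sort of proteins you would select. HMOX1 can climb around a hundredfold. Your two groups need not react equally, so identical handling may not cancel the effect. A faster digest with translation blocked still permits signaling and the loss of short-lived proteins.

1. Immediately place about 1.5 g of fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. Avoid 4%, which may impede release and extraction.
2. Prepare high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin. In this medium at 37°C, use 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight with agitation.
3. Strain at 100 µm, spin at about 300 × g for 5 minutes, wash thoroughly in PBS, and snap-freeze for storage at −80°C.
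4. Lyse in 5% SDS and 50 mM triethylammonium bicarbonate with protease inhibitors and nuclease. Reduce, alkylate, acidify and digest on S-Trap columns with trypsin (1:10 by weight, 2 hours, 47°C).
5. Use data-independent acquisition, expecting around 7,000 proteins. Compare the patient groups, correct for multiple testing, and rank significant candidates by effect size.

Before committing the cohort, split several specimens and fix one half before digestion, the other afterward. Run paired tests on log2 intensities, requiring a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05. Early fixation should preserve BNIP3 and CDKN1C and give much less HMOX1, NOS2 and MMP3. Otherwise, fix sooner and cut smaller pieces.

These profiles approximate the joint and have not been verified against an undigested proteome. Confirm your finalists in tissue sections, especially surface receptors, which the proteases may still cleave.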